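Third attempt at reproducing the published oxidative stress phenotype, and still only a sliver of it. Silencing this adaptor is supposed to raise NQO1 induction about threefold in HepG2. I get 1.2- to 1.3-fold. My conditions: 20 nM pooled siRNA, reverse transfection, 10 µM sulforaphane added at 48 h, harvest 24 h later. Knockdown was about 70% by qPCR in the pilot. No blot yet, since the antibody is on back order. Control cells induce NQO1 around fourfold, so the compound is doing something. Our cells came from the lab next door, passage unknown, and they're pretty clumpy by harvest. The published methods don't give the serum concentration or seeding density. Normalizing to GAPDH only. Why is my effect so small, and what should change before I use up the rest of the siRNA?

My best bet is too much residual protein. A 70% mRNA drop in a pilot may leave plenty of adaptor, and clumpy HepG2 cells transfect unevenly. Dissociate to single cells, seed for about 30 to 40% confluence on collagen, and measure knockdown in every experiment, aiming for at least 80 to 85%. Check it at harvest in both vehicle and sulforaphane wells, each against its matching non-targeting control, in case treatment brings the transcript back. Try adding sulforaphane at 72 h to allow more protein turnover, and freeze lysates for when the antibody arrives.

Next, 10 µM for 24 h may be near the response ceiling, hiding any enhancement. Before spending siRNA, test 1, 2.5, 5 and 10 µM at 8 and 24 h in untransfected cells, and pick a half-maximal condition. Also compare your existing vehicle wells: if knockdown raises basal NQO1, dividing each group by its own baseline conceals the effect. Express everything relative to vehicle-treated non-targeting controls, and add a second reference such as RPLP0.

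Then run one small plate with non-targeting, adaptor and, if available, KEAP1 siRNA. If KEAP1 silencing barely raises basal NQO1, suspect delivery or the cells. If it works and the adaptor is well depleted without effect, the published result may depend on their conditions.

Meanwhile, test for mycoplasma and ask the authors for their serum, density and siRNA details. If the effect stays small in authenticated, low-passage cells, try CRISPRi or a knockout before repeating this again.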